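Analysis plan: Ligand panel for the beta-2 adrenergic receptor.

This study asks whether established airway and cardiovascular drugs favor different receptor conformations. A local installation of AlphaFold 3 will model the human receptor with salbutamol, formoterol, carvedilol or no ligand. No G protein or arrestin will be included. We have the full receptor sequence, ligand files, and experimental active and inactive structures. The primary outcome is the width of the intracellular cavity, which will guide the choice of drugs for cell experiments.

The usual approach is to model the entire sequence and disregard poorly scored regions. Its flaw is that the disordered C-terminal tail can be placed in the effector cavity, favoring an opening that we might credit to a drug. Neither low confidence nor later deletion frees the helices from that influence. Our primary analysis will therefore use predictions made without the tail.

1. We will generate full-length controls for every condition, count models with tail residues in the cavity, and compare their widths with the rest. The frequency and size of this effect are poorly known, so we will measure both.

2. We will truncate the input just after helix 8, choosing the boundary from structures and the fall in pLDDT. We will verify that helix 8 folds and that shifting the cut slightly preserves the results.

3. All conditions will share that boundary and the same mature N-terminus. We will record whether the drug or the N-terminus occupies the ligand pocket.

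4. Each condition will receive 20 seeds with five models apiece.

5. We will measure the Cα distances 3.50 to 6.36 and 5.58 to 8.47, in generic numbering, and two distances spanning the ligand pocket. Each pair will be shown as a two-dimensional histogram with the experimental structures marked.

6. Within each condition, we will compare full-length and truncated ensembles. Lost opening will implicate the tail. Remaining opening may reflect the drug, N-terminal docking or training bias, so even the ligand-free receptor need not close.

7. We will then compare drugs across the truncated ensembles. Model frequencies will not be reported as equilibrium populations, and predicted differences will be tested with a conformational sensor.

Any follow-up on phosphorylation-dependent arrestin binding will retain the receptor's tail. It will instead omit arrestin's autoinhibitory C-terminus, which can block the tail's binding site.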